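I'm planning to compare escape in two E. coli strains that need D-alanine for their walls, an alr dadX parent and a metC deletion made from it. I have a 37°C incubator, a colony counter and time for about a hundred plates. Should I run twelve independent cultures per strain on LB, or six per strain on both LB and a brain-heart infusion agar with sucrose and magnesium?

Ask first what a positive has to do before you can see it. Yours must grow into a colony as well as lose its dependence. If a readout has an extra hurdle, it drops whichever positives can't clear it, and repeating the measurement drops them again. Kidney toxicity testing has a good example: some compounds kill tubule cells without raising the marker KIM-1, possibly because they also reduce its release.

Your hurdle is probably osmotic stress, which would burst escapees with flimsy walls. Twelve cultures on LB could give you a very precise underestimate, along with an exaggerated difference between strains.

So take the second option. The sucrose medium can recover roughly ten times as many D-alanine escapees, and deleting metC can look clearly helpful on LB while making no significant difference on it. Use final concentrations of 100 g/L sucrose and 5 mM magnesium sulfate, autoclaved apart from the agar base. Split each washed culture between the media, and get viable counts on each with 200 µg/mL D-alanine. Wait for slow colonies, and don't confirm those from sucrose plates on LB, where you could lose them. Give both strain ratios with confidence intervals, and quote the highest escape frequency for containment.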